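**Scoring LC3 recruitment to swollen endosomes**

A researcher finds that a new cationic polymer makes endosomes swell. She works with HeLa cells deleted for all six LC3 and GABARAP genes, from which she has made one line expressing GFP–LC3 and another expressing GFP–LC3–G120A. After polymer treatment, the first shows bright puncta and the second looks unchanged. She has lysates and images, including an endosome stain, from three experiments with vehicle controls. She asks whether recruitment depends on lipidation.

G120A lacks the glycine through which LC3 is joined to lipid. Before interpreting its failure to form puncta, ask what else in the cell could occupy its place. Wild-type cells contain their own lipidated LC3, which may be recruited preferentially and hide the mutant's ability to bind. In such cells, an unfamiliar stimulus warrants testing both reporters in an ATG5 knockout.

Here the endogenous LC3 and GABARAP genes are gone, and each reporter has its own line. The mutant faces no lipidated competitor, so the direct comparison is appropriate.

1. Immunoblot the lysates to confirm that both fusion proteins are intact and similarly abundant. Choose one range of GFP brightness for the cells to be scored.
2. Check that the polymer produces swollen endosomes in both lines. A reporter cannot be recruited to a structure that never forms.
3. Conceal the sample labels, fix the size and intensity thresholds, and count puncta per cell. Score those that lie on the endosome marker, since LC3 can also collect in protein aggregates.
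4. For each line in each experiment, calculate induction as mean puncta per cell with polymer minus mean puncta per cell with vehicle. Use each line's own baseline.
5. Subtract the induction of G120A from that of the normal reporter within each experiment. Report the mean difference and its confidence interval, treating the experiments as the replicates.

If the normal reporter accumulates on endosomes while G120A stays at baseline, and both lines form the swollen compartments, conclude that the data support a lipidation requirement in these cells. There is no need to make an ATG5 knockout to exclude competition.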